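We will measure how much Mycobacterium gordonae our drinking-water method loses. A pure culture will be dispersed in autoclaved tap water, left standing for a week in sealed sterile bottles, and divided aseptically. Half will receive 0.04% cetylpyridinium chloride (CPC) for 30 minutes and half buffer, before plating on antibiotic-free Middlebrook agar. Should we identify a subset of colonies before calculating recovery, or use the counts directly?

CPC's toxicity to mycobacteria would normally be the first objection, but that loss is exactly what you are measuring. The draft also treats all growth as one organism, a practice that overstates the target wherever others share in the total. After standing in real plumbing, water can hold so many competitors that mycobacteria make up under 10% of isolates following CPC.

That requires competitors to be present. Your water is sterilised and receives a single species, so a week's standing gives nothing else a chance to multiply. Identification would add nothing, and direct counts are the better choice.

1. Mix both portions well and handle them identically apart from CPC.
2. Plate dilutions to obtain countable plates with no more than 300 colonies.
3. Count all colonies as M. gordonae, and divide treated by untreated CFU/mL to obtain recovery.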